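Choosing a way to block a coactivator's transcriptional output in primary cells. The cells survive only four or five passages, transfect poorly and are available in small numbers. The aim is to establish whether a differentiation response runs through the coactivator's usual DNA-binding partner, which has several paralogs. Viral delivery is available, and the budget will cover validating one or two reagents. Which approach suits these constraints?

I would use a lentiviral dominant-negative that blocks the interface between the coactivator and its partner family. One construct covers all paralogs sharing that interface, works within days and needs no clonal selection. If this is YAP and TEAD, the published TEADi construct is a good choice, although it blocks TAZ binding too. For other pairs, use a characterized binding fragment, with a binding-defective version as your matched control. Choose one that binds the partner, since covering or mutating the coactivator's surface can also disrupt other factors that use it.

Choose a vector with a fluorescent marker, ideally doxycycline-inducible so that you can expand the cells unperturbed. Validate it in an easy cell line first, using a reporter and two or three endogenous targets. Then transduce at passage one or two with concentrated virus, testing MOIs of roughly 2, 5 and 10 with 4 to 8 µg/mL polybrene, if tolerated. Aim for over 70% positive cells so that you can skip selection.

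Induce 24 to 48 hours before differentiation, and give control cells doxycycline too. Confirm target suppression in the primary cells, and repeat with three donors or preparations. Plate at matched density and track cell number, because slower growth alone can alter differentiation. If you only get partial transduction, score differentiation by imaging, comparing fluorescent cells with their negative neighbours.

Spend the second reagent on an independent test. A well-characterized inhibitor covering all paralogs, such as a pan-TEAD compound, is easiest, and becomes my first choice if the cells tolerate virus badly. Otherwise, use an shRNA against a region conserved among the expressed paralogs, checking each by qPCR. That is also the best starting point if no validated dominant-negative exists. Multiplex CRISPR would probably use up your passages and leave mixed genotypes, while knocking down the coactivator would not identify its partner.

If both reagents block the response, you have good evidence that it runs through that family. An unchanged response is only informative if the target genes clearly fell.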